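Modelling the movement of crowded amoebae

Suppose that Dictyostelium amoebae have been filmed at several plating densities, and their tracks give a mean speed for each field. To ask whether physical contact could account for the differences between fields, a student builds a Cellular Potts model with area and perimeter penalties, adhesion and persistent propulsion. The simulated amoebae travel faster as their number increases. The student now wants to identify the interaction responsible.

First rerun every density with a connectivity constraint, which forbids lattice updates that would split a cell, and leave all other settings alone. A Potts amoeba is only a collection of pixels sharing a label, and it can meet its area target while lying in pieces. Under propulsion, those pieces can slip through neighbours that ought to obstruct them. Speed in crowds is then inflated, sometimes enough to turn a falling curve into a rising one.

Centroid tracks conceal this, so view the crowded runs with one colour per amoeba. Count each cell's connected components, joining pieces that meet across periodic edges, and plot the fraction of broken cells against density. Since the constraint rejects moves, check that a solitary amoeba still crawls realistically, and recalibrate if it does not. The susceptible parameter range is unknown, so try several propulsion strengths and contact energies.

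A speed gain that vanishes with the fragments should be treated as an artefact. If it remains in whole cells, remove interactions one at a time to find its source.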